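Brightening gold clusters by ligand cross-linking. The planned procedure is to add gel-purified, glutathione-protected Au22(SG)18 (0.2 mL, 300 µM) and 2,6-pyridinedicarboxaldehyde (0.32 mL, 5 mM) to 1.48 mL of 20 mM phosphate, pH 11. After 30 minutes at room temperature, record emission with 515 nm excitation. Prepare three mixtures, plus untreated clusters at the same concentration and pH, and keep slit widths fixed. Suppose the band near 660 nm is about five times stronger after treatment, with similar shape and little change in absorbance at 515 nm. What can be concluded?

Your mixture contains 30 µM clusters, carrying 0.54 mM glutathione amines, and 0.8 mM dialdehyde, so imine formation at pH 11 is reasonable. Could the aldehyde or its Schiff base supply the extra light? It would have to absorb at 515 nm, emit four times as much as the clusters and reproduce their 660 nm band. These small pyridine compounds absorb mainly in the ultraviolet, and any emission should be blue or green. With the band shape and absorbance essentially unchanged, that explanation is very unlikely.

The clusters may attenuate the excitation beam at this concentration, but matched absorbance means that this affects both samples about equally and largely cancels in the ratio. Your untreated sample also accounts for the effect of the alkaline buffer.

You can conclude that treatment makes the clusters' own emission about five times brighter, corresponding to a roughly fivefold higher quantum yield at this excitation if the integrated band scales likewise. That fits imine cross-links stiffening the ligand shell and suppressing non-radiative decay, although the spectra establish the brightening rather than the structure of the linkage.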